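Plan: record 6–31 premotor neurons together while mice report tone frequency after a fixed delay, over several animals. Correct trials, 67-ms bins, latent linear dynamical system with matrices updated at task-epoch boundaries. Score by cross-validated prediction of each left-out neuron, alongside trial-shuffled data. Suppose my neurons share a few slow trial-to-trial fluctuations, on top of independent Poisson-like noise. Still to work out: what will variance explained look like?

The ceiling comes from counting noise. A neuron averaging 10 Hz gives about 0.67 spikes per 67-ms bin, with Poisson variance also about 0.67. If its shared rate fluctuation has a standard deviation of 3–5 Hz, that adds a count variance of roughly 0.04–0.11. Other neurons can predict only this shared part, so even perfect recovery would explain about 6–14% of the total. These are illustrative figures, and strong task modulation or higher rates would raise them.

The latents must also be estimated from just 5–30 remaining neurons. Their slowness helps because evidence can be pooled over many bins, but small sessions will fall further below the ceiling than large ones.

Could fixing the matrix changes at epoch boundaries cost much? It would if the population often changed its dynamics or its pattern of shared activity abruptly within an epoch. Here the delay is fixed, the main task events coincide with the boundaries, and the assumed fluctuations are slow. The latent state still moves continuously within each epoch and is corrected by the observed spikes. A transition mistimed by a bin or two would affect few bins and cost little beside the Poisson noise. The boundaries can stay as planned.

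Shuffling trials independently for each neuron within trial type will destroy shared trial-to-trial variation while preserving the average task response. The shuffled score can therefore remain positive, and will be near zero if those averages have been subtracted. The gap between intact and shuffled data measures the predictable single-trial component.

I expect variance explained in held-out counts to be modest, roughly a few percent to 20%, and consistently above shuffle across sessions. It should be highest for fast-firing, strongly coupled neurons in larger ensembles, near zero for sparse ones, and should level off after a few latent dimensions. Most variance will remain unexplained even when the model is right.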